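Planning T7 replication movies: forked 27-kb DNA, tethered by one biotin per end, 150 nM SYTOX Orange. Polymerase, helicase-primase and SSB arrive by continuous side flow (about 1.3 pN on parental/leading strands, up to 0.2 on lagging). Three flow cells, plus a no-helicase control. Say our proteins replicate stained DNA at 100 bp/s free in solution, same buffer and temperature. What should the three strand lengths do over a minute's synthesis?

Let's draw an arch between the two anchors, with the fork somewhere along it. One side is parental duplex, the other is the leading product, and the lagging product trails downstream. Each parental base pair consumed adds one to each daughter, so a minute at 100 bp/s means 6 kb, or about 2 µm of bare DNA contour.

We should first ask whether anchoring both ends traps twist, since we must remove nearly 600 turns. A single biotin attaches through one strand and allows swivelling about single bonds, so positive supercoils should not build up and stall the fork.

Could drag change the rate? Our 1.3 pN acts along the parental and leading arms, while the lagging arm, which would have to be pulled to unzip the fork, feels at most 0.2 pN. That supplies roughly 0.05 kT per opened base pair, against a pairing energy of around 2 kT. Appreciably helping the helicase or hindering the polymerase takes several piconewtons or more. The dye's effect on the enzymes is already included in our solution rate.

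Tension does affect how long each arm looks. As rough estimates, duplex DNA reaches 85–90% of its contour length at 1.3 pN but only 65% at 0.2 pN, and less towards a free end. A short, bright lagging arm therefore need not mean less synthesis.

So, for an active fork starting at the beginning, we expect the parental arm to fall from about 27 to 21 kb while each daughter gains about 6 kb. On screen, the parental arm shortens by roughly 1.8 µm and the leading arm grows equally, somewhat more with dye lengthening, keeping their sum nearly constant. The lagging arm grows by roughly 1 µm or less, matching the leading arm once we correct for extension or use integrated intensity. Without helicase, the lengths should stay unchanged.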